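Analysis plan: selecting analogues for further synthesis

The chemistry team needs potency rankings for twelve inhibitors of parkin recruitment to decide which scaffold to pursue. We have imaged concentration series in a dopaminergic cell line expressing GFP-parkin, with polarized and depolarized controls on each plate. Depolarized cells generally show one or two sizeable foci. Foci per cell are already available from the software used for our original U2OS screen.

Potency curves will use total focus area per cell and relative intensity (mean focus fluorescence divided by the same cell's remaining cytoplasmic mean), once control images confirm that large foci predominate and are segmented whole. Such foci can shrink and fade without disappearing, so counts could pass plate controls yet make a useful scaffold look weak. Cells lacking foci will contribute zero area and no ratio, with their frequency reported alongside counts. The size of the counting bias is not established, so we will remeasure every analogue and check toxicity and mitochondrial clustering before ranking.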